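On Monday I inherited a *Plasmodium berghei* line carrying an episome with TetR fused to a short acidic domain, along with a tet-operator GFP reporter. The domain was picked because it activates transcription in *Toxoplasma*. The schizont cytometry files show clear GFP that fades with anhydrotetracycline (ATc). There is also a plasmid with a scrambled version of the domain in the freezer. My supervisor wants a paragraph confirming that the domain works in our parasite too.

What would these files look like if the domain were dead? They might look the same. Bare TetR can drive this sort of reporter in *P. berghei*, and ATc would remove that signal as well. Success in *Toxoplasma* only makes the domain worth testing.

I need to compare the fusion with bare TetR. Episome numbers vary, so I'll integrate one copy of each at the same locus, with identical promoters and reporter, and check protein levels by western blot. The scramble won't serve as my negative, because it might activate too. It only asks whether residue order matters.

I'll run both lines and wild type with and without ATc, gating schizonts on DNA content. Untreated means go into (fusion − wild type) / (bare TetR − wild type), or simply fusion minus bare TetR if that denominator is tiny. The fusion must be significantly brighter than bare TetR over independent experiments before I credit the domain.

For now, my paragraph will say that GFP is repressible by ATc and that the domain's role remains undetermined.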